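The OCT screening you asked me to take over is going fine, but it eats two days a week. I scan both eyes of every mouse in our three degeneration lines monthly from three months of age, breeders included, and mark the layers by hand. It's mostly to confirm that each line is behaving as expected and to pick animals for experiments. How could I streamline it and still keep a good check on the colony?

Scan a sample of each line and stop the monthly scans of everyone. Confirming that a line behaves and choosing experimental animals both need far less.

For the colony check, take about six mice per line each quarter, from different parents and rack positions, at one age when degeneration is clear but incomplete. Use your existing data to choose that age and set the expected range. Scan breeders once before pairing, or when the phenotype first shows, and include early litters from new pairs in your sample, since that is where drift tends to enter. After importing stock into a slow line, take a quick look at the first litters at four to six weeks, and again when its descendants are interbred. Severe thinning or detachment in only some pups suggests a second recessive mutation, which scans of carrier breeders won't reveal.

Choose experimental animals by genotype and age, then scan both eyes once, shortly before enrollment. Keep serial imaging for studies that need it.

For routine checks, measure only outer nuclear layer thickness at two to four fixed distances from the optic nerve. One eye is enough if your records show good agreement, but glance at the other and save the image. Automated segmentation is worthwhile if it matches about 20 of your hand-marked scans, including thin retinas. Dilating the next mouse while you scan also saves time.

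Plot the results on a running chart per line. If an animal falls outside the range, recheck its genotype and scan its siblings and parents. For unexpectedly severe loss, also test for rd1, rd8 and rd10, which the rd1 assay misses. This should bring the work down to a day or two a month.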